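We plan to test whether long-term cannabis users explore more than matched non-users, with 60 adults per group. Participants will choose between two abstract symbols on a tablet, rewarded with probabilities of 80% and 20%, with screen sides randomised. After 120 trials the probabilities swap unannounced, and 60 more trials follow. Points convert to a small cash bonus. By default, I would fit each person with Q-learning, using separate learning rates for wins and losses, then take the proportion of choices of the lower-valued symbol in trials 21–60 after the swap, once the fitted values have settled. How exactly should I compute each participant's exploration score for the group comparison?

The proposed score counts choices of the symbol with the lower fitted value. Such choices measure exploration only if the fitted values match the participant's beliefs and departures from them are made to sample the alternative.

Some concerns are easily set aside. Randomised sides prevent a side preference from favouring either symbol, and 60 people per group gives about 80% power for a difference of half a standard deviation. Separate learning rates and omission of the first 20 trials after the swap also allow for much of the variation in learning speed.

The meaning of the remaining choices is harder to establish. Counting non-greedy choices as exploration is most defensible when payoffs keep drifting, so that neglected options become uncertain and are worth checking. Here there are two widely separated probabilities and a single swap. Once values have settled, sampling the worse symbol offers little information, and that symbol is also the one favoured for the previous 120 trials. Choosing it could reflect checking for another swap, but also perseveration, an attention lapse or indifference to a small bonus.

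These alternatives could all plausibly differ with long-term cannabis use. For example, a participant who never explores but responds randomly on 20% of trials scores 10%, exactly like an attentive participant who deliberately samples on one trial in ten. A stickiness parameter could absorb some perseveration, but a softmax temperature would still mix lapses with exploration, because the task never independently varies the usefulness of information.

Any score from this design therefore carries a serious risk of presenting inattention or inflexibility as exploration, and the task should change before recruitment. Use short games that begin with four forced choices, three of one symbol and one of the other, followed by either one or six free choices, with that number shown in advance and observed payoffs balanced across conditions. Each participant's score is the proportion of first free choices directed to the less-sampled symbol in long games minus that proportion in short games. Compare this difference between groups.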